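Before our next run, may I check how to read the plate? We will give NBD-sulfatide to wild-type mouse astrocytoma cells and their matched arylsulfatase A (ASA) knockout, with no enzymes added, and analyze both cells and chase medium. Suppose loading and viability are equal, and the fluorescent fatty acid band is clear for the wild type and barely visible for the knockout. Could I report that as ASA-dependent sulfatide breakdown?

The nearly empty fatty acid position in your knockout lane is what settles this, and the answer would be yes.

Fatty acid misleads when cells can release it from sulfatide without ASA. Deficient mouse macrophages and microglia do so, which is why that band alone cannot establish enzyme activity in them. Any such route contributing appreciably in your cultures would also produce a band in the matched knockout. In the case you describe, those cells are just as healthy and receive just as much substrate, yet make almost none. Since you examine both fractions, their product cannot be hiding in a discarded sample either.

Proceed with the ordinary comparison. Identify the bands against NBD-labeled fatty acid, galactosylceramide and sulfatide standards, and record any galactosylceramide as supporting evidence. Add the fatty acid from medium and cells for each dish, allowing for the share of each extract spotted, and normalize to cell protein. Subtract the knockout value and report the remainder as ASA-dependent turnover.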